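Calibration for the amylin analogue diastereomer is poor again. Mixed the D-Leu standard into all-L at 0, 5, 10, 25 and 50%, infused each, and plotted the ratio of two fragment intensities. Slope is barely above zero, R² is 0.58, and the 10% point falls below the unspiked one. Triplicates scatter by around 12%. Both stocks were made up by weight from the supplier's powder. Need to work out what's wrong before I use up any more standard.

My best bet is that this fragment pair barely distinguishes the diastereomers, so I'm fitting noise. With 12% scatter, the low 10% point means nothing. Before mixing more, I'll infuse pure all-L and pure D-Leu at about 1 µM, alternating three times, and work through these in order:

- If the pure ratios are similar, I need another pair or precursor. I'll screen charge states, higher first, since a lower one can fragment well yet hide the difference. At 15 to 30% normalised HCD energy, I'll look for strong fragments that differ well beyond scatter, starting with doubly charged y ions from cleavage one or two bonds C-terminal to the D-Leu. That's only a lead for amylin, and unpromising if the site is near either end.

- If repeats from one vial scatter, acquisition is at fault. I'll fix the isolation window, energy and ion target, average two minutes of stable spray and flush to baseline between samples, aiming for under 3%.

- If only separate preparations disagree, I suspect adsorption or aggregation, both common with amylin analogues. I'll disaggregate in hexafluoroisopropanol and dilute freshly into 30% acetonitrile with 0.1% formic acid in low-binding tubes.

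- If the pure samples differ clearly but mixtures stay flat, the D-Leu stock may be weak. Powder weight includes water and counterions, so I'll match stocks by UV peak area at 214 nm, though that won't cure scatter.

My existing spectra may already contain a better pair, so I'll search the 0 and 50% files first. If no precursor gives a pair that can distinguish 5 and 10% from zero, I'll switch to LC peak areas on a shallow gradient, digesting first if the intact forms won't separate.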